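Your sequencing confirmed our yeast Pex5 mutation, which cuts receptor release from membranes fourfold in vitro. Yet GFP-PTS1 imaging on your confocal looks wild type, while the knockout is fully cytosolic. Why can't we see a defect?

Most likely, receptor release isn't limiting under your conditions. Spare and newly made Pex5 can cover for slowed recycling, and GFP-PTS1 is stable and accumulates over hours. The knockout shows only that you can detect a complete block.

I would try these in order:

1. Lower Pex5 in both strains, for example with a tetracycline-responsive riboswitch. The right level is uncertain, so titrate until wild type still just imports normally, and blot to confirm matching levels. Look for cytosolic GFP-PTS1 in the mutant while a PTS2 reporter stays normal.
2. Check whether release is slow in cells, since your in vitro assay may exaggerate the defect. At native expression, Pex5 can be trapped while cargo looks normal. Blot membrane and cytosolic fractions for Pex5, looking for membrane accumulation and ubiquitinated forms. Include N-ethylmaleimide and a nonreducing sample, because the cysteine-linked ubiquitin is lost on reduction. A pex1 or pex6 deletion is a good positive control.
3. Measure import rate. Induce GFP-PTS1 from a GAL promoter for 30 to 60 minutes in raffinose-grown cells, add glucose, and image every 15 minutes. Slower cytosolic clearance in the mutant would confirm a kinetic defect.
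4. Increase the demand. Overexpress a competing cargo, use a weaker PTS1, or compare growth on oleate.

Before any of that, measure cytosolic intensity in your existing images, provided the settings match, and subtract the background from untagged cells. Bright puncta easily hide a modest cytosolic pool.

If everything remains normal, try the mutation in a strain with partly impaired Pex1 or Pex6, where a further slowing should show.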